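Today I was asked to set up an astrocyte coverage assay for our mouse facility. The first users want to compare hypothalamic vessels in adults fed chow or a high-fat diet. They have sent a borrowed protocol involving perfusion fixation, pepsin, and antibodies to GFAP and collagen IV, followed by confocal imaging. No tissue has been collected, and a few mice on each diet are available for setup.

Before trusting this protocol, I need to know whether it finds well-wrapped and bare vessels equally. In perfusion-fixed adult rats, collagen IV is often weak or undetectable under heavy GFAP, even in healthy tissue after pepsin. A collagen outline then drops the highest-coverage segments and gives too small an answer. That evidence is qualitative and may not carry over to mice, so I will test it here.

1. I will put most of my effort into an independent vessel label. Tomato lectin is convenient, but in mouse brain it can miss over a third of vessel area. Gelatin–FITC–albumin can make GFAP patchy and reduce its area, which would lower coverage by another route. A cold-perfused fluorescent dextran–acrylamide cast should fill nearly everything and spare GFAP, although support for that is also limited. I will confirm that it withstands processing and persists through densely wrapped stretches, then compare GFAP with conventionally fixed littermates.

2. I will generate the vessel surface from the cast only. Borrowing GFAP to repair it would let the measured signal decide what counts as vessel.

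3. On both diets, I will score the collagen-negative fraction of GFAP-rich and GFAP-poor segments of similar diameter and imaging depth. Any gaps could reflect antibody access, so I will not read them as absent basement membrane.

4. I will measure how far clearly apposed processes sit from the cast and lock that contact distance for both groups.

5. Each mouse's coverage will be 100 times the surface lying within that distance of GFAP, divided by its total vessel surface.

6. I will recalculate using just the collagen-positive segments and take the difference as my estimate of bias.

If collagen proves continuous on both diets, the users can keep it. Either way, I will tell them that unchanged coverage does not rule out swollen endfeet, which electron microscopy could reveal.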